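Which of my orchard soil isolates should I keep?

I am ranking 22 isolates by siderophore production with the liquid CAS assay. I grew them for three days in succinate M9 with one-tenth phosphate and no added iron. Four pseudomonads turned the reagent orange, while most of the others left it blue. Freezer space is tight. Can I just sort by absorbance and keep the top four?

Keep them all until you have tried another carbon source. An excellent producer can leave the reagent blue after growth on succinate. Others fail on glucose, and there is no established best recipe, so you need to compare them yourself.

Wash your cells three times in saline, then split each isolate between succinate and 20 mM glucose media. Add a separate 5 mM benzoate culture if you have room. Take samples on days 3, 5, and 9, since production can start late or fade.

Also try full phosphate, about 70 mM, on a handful, noting growth and pH. Your reduced recipe could be leaving you with little more than a third of the possible yield. If full strength wins, use it, and mix one part supernatant with four parts water before adding CAS. Treat the blank identically. Return to low phosphate if weak signals disappear.

Read at 630 nm, work out (blank − sample)/blank, and convert with desferrioxamine B standards in equally diluted medium. Multiply by your dilution, then sort on each isolate's best result, keeping near ties.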